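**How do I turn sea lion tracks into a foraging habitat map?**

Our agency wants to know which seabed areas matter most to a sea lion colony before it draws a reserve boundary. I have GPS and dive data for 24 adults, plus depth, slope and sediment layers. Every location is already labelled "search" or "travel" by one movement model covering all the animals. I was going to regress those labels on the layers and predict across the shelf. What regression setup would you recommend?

**Top answer**

Use logistic mixed models, but check the labels first, because the boundary depends on them. If sea lions hunt loosely around patches as well as tightly inside them, a single search state leaves some of that hunting labelled travel. Your regression would treat those places as evidence against foraging. The loss is uneven among animals, so grounds used by wide searchers could drop out of the reserve, and their users would seem to forage less.

Start by fixing non-diving intervals and unreliable positions as separate known states. The seal rules of under half the maximum possible dive time and gaps beyond six hours are starting points to check against your sampling.

Next, fit two hidden Markov models to the pooled animals, with two and three movement states. Give each gamma steps, zero-mean wrapped Cauchy turns and some 25 sensible random starts. In order of increasing step length and directional persistence, the three states are focused search, broad search and transit.

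Now draw both sets of decoded tracks and inspect the fitted distributions. Winding "travel" and strongly overlapping step lengths count against the simpler model. Prefer three states if transit shrinks to rapid, directed movement, but stay with two if the new state is scattered meaninglessly. Treat BIC as advisory, because it usually wants more states. Check in the transition matrix that focused search is mostly entered and left via broad search. Then compare each animal's focused, broad and total search with its original budget.

If three states hold up, fit two logistic regressions on your layers, each with a random intercept for individual:

1. Contrast both search states together with transit, giving P(search).
2. Using search locations only, contrast focused with broad, giving P(focused | search).

For each grid cell, calculate P(focused) = P(search) × P(focused | search). Give the agency maps of both P(search) and P(focused), so it sees the wider grounds and their cores.

Label them putative foraging habitat unless video or accelerometers confirm feeding. Broad search can include slow commuting, and hotspots beside haulouts may be resting animals.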